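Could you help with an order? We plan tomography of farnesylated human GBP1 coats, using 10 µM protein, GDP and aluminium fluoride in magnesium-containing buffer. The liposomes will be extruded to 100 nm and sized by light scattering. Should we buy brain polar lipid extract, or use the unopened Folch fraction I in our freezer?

Oversized vesicles and thick ice are the usual worry in tomography, but your extrusion and sizing cover that. What matters here is that you are treating two natural mixtures as interchangeable for a protein that can assemble without either. When membrane insertion competes with self-association, a change of composition can switch the main product.

Activated GBP1 tucks its farnesyl groups into either a bilayer or its own polymers. On Folch, your tomograms could contain mostly free discs and stacks, easily mistaken for small coated vesicles and tubules. Being anionic is not enough, and adding phosphatidylserine or PI(4,5)P2 doesn't help.

Buy the polar extract, which supports stable coats, and use it at 0.5 mg/ml. If you must use Folch, try 25% cholesterol with polar extract alongside. Nobody knows why these work, and not every lab sees the same preference, so verify your lot. Before freezing grids, require a rise in protein-to-membrane FRET on activation and a fringe tracing the vesicles in negative stain.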